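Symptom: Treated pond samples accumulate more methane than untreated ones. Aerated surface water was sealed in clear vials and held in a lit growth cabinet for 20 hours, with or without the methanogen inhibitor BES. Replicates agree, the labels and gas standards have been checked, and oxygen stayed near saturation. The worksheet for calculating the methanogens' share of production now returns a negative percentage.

Likely cause: The increase can be real. BES sometimes stimulates methane production in illuminated, oxygenated water, even where no methanogen activity is detectable. Photosynthetic bacteria may be responsible, though the evidence is only correlative.

The worksheet assumes that BES only removes production. In fact, untreated rate − treated rate = eM − S, where M is methanogenesis, e is the fraction blocked and S is the stimulated production. A negative answer means that S exceeded eM, leaving M unknown.

Remedy: Withdraw the percentage, and do not round it to zero. Repeat the incubation, assaying mcrA and 16S rRNA genes and transcripts at both ends, particularly in untreated vials. If sensitive assays find no methanogens, a minor role is supported. Compare triplicate time courses with a two-sided test. To investigate the increase, add dark and sterile-filtered pairs with and without BES. Until then, report only the net BES effect.

Also review earlier runs that showed no difference, because stimulation could have concealed successful inhibition. The effect changes between dates, so this run cannot supply a correction factor.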